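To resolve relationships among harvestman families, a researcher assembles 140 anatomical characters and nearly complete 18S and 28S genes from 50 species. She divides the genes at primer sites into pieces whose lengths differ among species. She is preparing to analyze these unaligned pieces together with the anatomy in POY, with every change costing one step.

Question 1. What could her analysis conceal?

It could conceal conflict between genes and anatomy, because nucleotides can be repositioned to favor the anatomical tree.

Question 2. Why are equal costs no protection?

Costs set the price of changes, but homology is still chosen to minimize a total that includes anatomy.

Question 3. What should she do instead?

She should align by secondary structure, declare the trustworthy positions prealigned, and optimize only the ambiguous regions as individual fragments. Non-homologous helices must go into different fragments so that their bases are never matched.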